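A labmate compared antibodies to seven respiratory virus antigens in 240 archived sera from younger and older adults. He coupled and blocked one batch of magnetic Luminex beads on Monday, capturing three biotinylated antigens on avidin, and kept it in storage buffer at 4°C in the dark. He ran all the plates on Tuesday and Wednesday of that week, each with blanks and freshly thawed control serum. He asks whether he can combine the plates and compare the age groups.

He can go ahead. Bead storage becomes a concern when a coupled batch spends weeks or months in the refrigerator, where less stable antigens, especially biotinylated ones, can drift up or down. Such projects call for single-use aliquots frozen at −80°C. His beads were all used within two days of coupling, well inside the working limit of about a month at 4°C, so refrigeration was appropriate and freezing would have gained him nothing. He should make the usual checks of blanks, bead counts and control agreement, then combine the plates and compare the groups.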